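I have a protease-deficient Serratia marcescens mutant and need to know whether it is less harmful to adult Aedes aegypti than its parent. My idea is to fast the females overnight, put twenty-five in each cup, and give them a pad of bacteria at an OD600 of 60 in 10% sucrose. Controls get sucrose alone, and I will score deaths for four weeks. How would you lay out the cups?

Use six groups from one cohort: parent, mutant and sucrose control, each with and without a separate feeder of sterile water. If space runs short, keep the three with water.

With only the suspension to drink, mosquitoes die partly from lacking clean water, which your controls never lack. The penalty is uneven. It may cost a few days on the parent and approach two weeks on a weakened mutant, hiding much of the attenuation. Those figures are weakly established, so let your own cups set them.

Position the feeders so liquid cannot pass between them, refresh the water daily, and change all sugar pads together. Never add clean sugar to exposed cups.

Set up spare cups to confirm that watered females still become infected. After one to two days, plate about six guts per group on selective agar, looking for at least four positives in exposed groups and none in controls. Count again later, since falling loads could also explain longer life.

Finally, report each treatment's gain in median survival from water, test the strain-by-water interaction allowing for cup and cohort, and show the two conditions separately.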